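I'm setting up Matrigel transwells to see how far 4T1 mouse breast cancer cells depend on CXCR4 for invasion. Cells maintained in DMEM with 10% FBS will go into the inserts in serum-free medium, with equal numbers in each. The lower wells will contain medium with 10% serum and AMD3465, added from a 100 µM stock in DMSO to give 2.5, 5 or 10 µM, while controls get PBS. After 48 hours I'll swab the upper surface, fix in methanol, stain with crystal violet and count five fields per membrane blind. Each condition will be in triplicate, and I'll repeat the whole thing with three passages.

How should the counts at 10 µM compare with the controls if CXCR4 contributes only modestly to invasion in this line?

A modest dependence on CXCR4 would ordinarily give a modest fall in counts, but the solvent also has to be considered. Reaching 10 µM from a 100 µM stock is a tenfold dilution, so the lower well will contain 10% DMSO. The other doses bring 2.5% and 5%, while the PBS controls contain none.

Cultured cells generally tolerate about 0.1–0.5% DMSO. At several percent it disturbs membranes and the cytoskeleton, suppresses movement and arrests division, and 10% for two days is severely toxic. Placing it below the insert offers little protection, since it diffuses readily through the pores and Matrigel. Even after mixing with typical insert volumes, roughly 7–8% would remain. Dead cells then detach or fail to cross, leaving little for crystal violet to stain.

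AMD3465 itself might also reduce survival or division over 48 hours. At these concentrations, that effect is probably small beside the solvent's. Because DMSO rises in step with the drug, the damage could produce a convincing dose response that repeats in every passage.

Counts at 10 µM should therefore be far below the controls, probably near zero, whatever CXCR4 contributes. The remedy is a 10 mM stock, with DMSO matched at 0.1% in every well including controls, or an aqueous stock of the water-soluble salt with a matching vehicle. Simply adding 10% DMSO to the controls would ruin them too. With that corrected, and viable cell numbers checked in parallel at 48 hours, a modest contribution should appear as a partial reduction.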